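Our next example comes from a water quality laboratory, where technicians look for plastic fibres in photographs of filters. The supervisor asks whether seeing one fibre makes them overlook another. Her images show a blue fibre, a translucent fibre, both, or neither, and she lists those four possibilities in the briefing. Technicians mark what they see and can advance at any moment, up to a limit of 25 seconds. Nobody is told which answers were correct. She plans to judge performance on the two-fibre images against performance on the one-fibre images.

Can she trust that baseline? Think about when we could not. If searchers are assured of at least one target and receive no feedback, they hang on until they find something. Lone targets get the benefit of that effort, pairs get very little, and the gap between them widens. But look at her fourth possibility, which is neither. Her technicians know that a filter can be blank, and they are free to leave it unmarked. The assurance that causes the trouble was never given, so her plan is sound and the briefing stays as it is.

She proceeds in the normal way. She takes each two-fibre image and prepares two companions, swapping the blue fibre for ordinary debris in one and the translucent fibre for debris in the other. She schedules them in separate blocks. Now background and position are matched.

Then, technician by technician, she takes the proportion of lone blue fibres found and multiplies it by the proportion of lone translucent fibres found. Why multiply? Because that tells her how often both would be found if neither detection affected the other. From this she subtracts the proportion of two-fibre images on which both really were found. We call the remainder the subsequent search miss effect. The blank images do not enter that calculation.

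Her routine pilot includes a look at total search times on one-fibre images, with timeouts counted as 25 seconds. She can expect misses and hits to take broadly similar times, since people are willing to call a filter blank. Only a pile-up of misses at the limit, perhaps with stray clicks, would send her back to the interface.

In her report she quotes the briefing and lists the one-fibre and two-fibre accuracies separately, so that anyone comparing laboratories can see which component differs. Like any such estimate, hers reflects what the searchers expected. If it is reliably positive, she can read it just as she intended: technicians find both fibres less often than their ability with single fibres predicts.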